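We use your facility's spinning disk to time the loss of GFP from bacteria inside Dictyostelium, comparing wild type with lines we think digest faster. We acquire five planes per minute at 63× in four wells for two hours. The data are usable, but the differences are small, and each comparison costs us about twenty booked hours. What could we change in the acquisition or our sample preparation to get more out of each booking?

First check your wild type's speed. Sparse cultures can extinguish GFP within about five minutes, leaving little room to be faster, and denser growth can slow this severalfold. If yours are that fast, test 0.7, 2, 3.5 and 5 million cells per ml, since strains may differ. Use the lowest density giving a median of 15 to 20 minutes with normal movement and feeding. Conclusions then apply to dense cultures.

Next, drop the magnification, since timing GFP loss needs many events and little resolution.

1. Try 20× with a high NA air objective, which covers about ten times the area. Check that single bacteria remain clear, and use 40× if they don't. Widefield may serve equally well.
2. Use one to three planes with the focus lock, provided defocus can't pass for GFP loss, and spend the time saved on more positions. A thin agarose overlay keeps cells and bacteria in focus.
3. Image every 30 seconds if GFP loss takes only minutes, adding transmitted light to time engulfment. Confirm that uneaten bacteria don't bleach.
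4. Use eight-well slides, with duplicate wells of wild type and three test lines, so each booking yields several comparisons.
5. Gently spin the bacteria onto the glass so uptake starts promptly, and adjust their density to give each amoeba a few separable events.
6. Check when events occur at your chosen density. If most finish within an hour, run two fresh slides per booking, preparing them off the microscope.

Match bacterial culture age and amoeba harvest density, since a denser wild type can make test lines look faster. Aim for 100 to 150 events per line, and compare with wild type within each session. You will still need three or four independent days, so shorter, more frequent bookings are better value. Pilot the 20× settings against 63× first.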